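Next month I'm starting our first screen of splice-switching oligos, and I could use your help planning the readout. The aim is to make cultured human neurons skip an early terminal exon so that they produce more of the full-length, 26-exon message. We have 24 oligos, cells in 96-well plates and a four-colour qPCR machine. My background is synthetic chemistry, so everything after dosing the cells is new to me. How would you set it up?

I would use one multiplex probe RT-qPCR that measures both messages in each well, and rank oligos by the rise in full-length message, read at the junction that skips the early terminal exon.

1. Use one colour for the junction into the early terminal exon, one for the junction that skips it, one for a junction near exon 26 and one for a reference such as TBP. The distant junction checks that transcripts reach the end. However, an internal promoter, even one annotated as antisense, can make a separate RNA sharing those last exons and mask a rise. Your gene may have none, so check neuronal stranded RNA-seq for an extra first exon. If you find one, put that assay's primers in the full-length exons on either side of it.
2. Validate now on spare cells. A dilution series should give 90 to 110% efficiency, both singly and multiplexed, and controls without reverse transcriptase should be blank.
3. Dose triplicate wells, starting around 1 and 5 µM for five to seven days for free uptake. Put untreated and chemistry-matched non-targeting controls on every plate, and fill edge wells with buffer.
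4. Inspect for toxicity, then use a direct lysis kit with DNase and random-primed reverse transcription. Switch to bead purification if Cqs, the detection cycles, exceed about 30.
5. Normalise to the reference, then to the non-targeting control. One cycle earlier means roughly twice as much.

A real hit lowers the short form and raises both full-length signals. Ratios alone mislead, because destroying the short message also improves them. Spike hits into untreated lysate to check for assay interference, then confirm the best with a dose response, another neuron batch and a western blot.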